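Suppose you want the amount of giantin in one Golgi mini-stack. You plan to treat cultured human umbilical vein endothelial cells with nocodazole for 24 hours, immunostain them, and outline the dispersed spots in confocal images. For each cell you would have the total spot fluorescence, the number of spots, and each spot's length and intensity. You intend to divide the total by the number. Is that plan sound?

Only as a per-object measurement. Nocodazole can leave endothelial mini-stacks paired. If N objects include a fraction f of pairs, they contain N(1 − f) + 2Nf = N(1 + f) stacks. Dividing total signal by N therefore gives 1 + f times the mean per stack.

Results differ between labs and f isn't established, so no fixed divisor is justified. Plot your own objects' length against intensity, and confirm any doubled population by super-resolution or electron microscopy. If pairs are confirmed, try dividing by N(1 + f), using your measured f. Until then, report giantin per object.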